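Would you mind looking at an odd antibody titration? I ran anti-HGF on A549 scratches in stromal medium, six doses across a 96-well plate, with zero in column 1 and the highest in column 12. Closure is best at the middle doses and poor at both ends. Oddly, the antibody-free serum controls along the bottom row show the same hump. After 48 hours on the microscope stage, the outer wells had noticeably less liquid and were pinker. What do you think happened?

This looks like evaporation. Outer wells lose water fastest, so their medium becomes concentrated, and the pink suggests CO2 loss too. Both slow closure. Your lowest and highest doses sat at the edges, and the antibody-free controls show the same hump, so the titration can't be interpreted.

Repeat it in the inner 60 wells with dose positions randomized, filling the perimeter with 200 µL of PBS. Use 200 µL of medium per well, add 15 to 25 mM HEPES, and check the stage chamber's water reservoir, seal and CO2 supply.

First run a plate of identical wells to confirm closure is even. If the hump persists, check for cooler edges, or keep the plate in the incubator and image briefly at 0, 24 and 48 hours.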